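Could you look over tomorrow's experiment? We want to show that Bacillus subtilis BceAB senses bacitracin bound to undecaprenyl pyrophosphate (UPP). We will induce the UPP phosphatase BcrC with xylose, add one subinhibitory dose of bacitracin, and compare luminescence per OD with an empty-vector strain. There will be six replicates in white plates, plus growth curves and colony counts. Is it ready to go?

Not yet. Your claim rests on one signal getting weaker after you push a pathway hard. Such interventions can affect more than the intended molecule, and a single reading can't tell you which effect you saw. Here, a general dimming would be credited to loss of UPP.

Excess BcrC can halve this reporter's output nonspecifically while growth and colony counts stay normal. Nobody knows why, and other labs' results are mixed, so check it in your strains. Run full subinhibitory dose series, including zero, and read at about 30 minutes. Scale each curve from its own minimum to its maximum, and compare the half-maximal doses (EC50). Add a bcrC deletion, since accumulating UPP may give a cleaner answer, and repeat with mersacidin, which binds lipid II. Claim UPP dependence only if the EC50 moves for bacitracin and stays put for mersacidin.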